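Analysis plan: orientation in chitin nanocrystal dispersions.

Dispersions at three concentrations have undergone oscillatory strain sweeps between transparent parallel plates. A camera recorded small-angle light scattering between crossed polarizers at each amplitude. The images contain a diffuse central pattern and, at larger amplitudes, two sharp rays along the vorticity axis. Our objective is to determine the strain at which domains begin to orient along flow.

The usual analysis takes the first appearance of the rays as the onset of orientation, but larger oscillations may simply carry a streak-producing patch of glass into the beam. Crossed polarizers do not exclude this. We will therefore image the empty fixture under measurement settings at several lower-plate angles spanning the excursion, since a single blank can miss the patch. Rays found in blanks will prompt cleaning and remeasurement. Persistent artifacts will be masked identically at all amplitudes before azimuthal profiling. An onset will be assigned only from reproducible features that no blank shows.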